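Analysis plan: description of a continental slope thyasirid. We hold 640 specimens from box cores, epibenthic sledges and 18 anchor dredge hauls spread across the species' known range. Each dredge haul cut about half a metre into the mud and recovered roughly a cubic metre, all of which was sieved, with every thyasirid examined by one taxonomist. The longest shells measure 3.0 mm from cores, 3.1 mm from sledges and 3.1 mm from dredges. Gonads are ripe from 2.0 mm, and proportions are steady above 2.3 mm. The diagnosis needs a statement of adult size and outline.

We will describe the species as minute and take its adult form from the largest shells.

A shared size ceiling can mislead when all the material comes from gear that skims the surface or covers little ground. Larger animals, if deeply buried or scarce, could then be missed at every station, and ripe gonads would not show that growth had ended. Here the dredges dug deeply and supplied a large volume of mud from across the range, yet they gave the same ceiling. No further collecting or special qualification is needed.

1. Measure length, height and inflation of intact shells, and report the ranges with the collecting methods.
2. Describe the outline, lunule, posterior sulcus and sculpture from shells above 2.3 mm, where proportions have settled.
3. Choose a well-preserved holotype from that group, and illustrate younger shells beside it.
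4. Compare the adult characters with those of related species.

The diagnosis will read: "Shell minute, to 3.1 mm long; gonads ripe from 2.0 mm."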